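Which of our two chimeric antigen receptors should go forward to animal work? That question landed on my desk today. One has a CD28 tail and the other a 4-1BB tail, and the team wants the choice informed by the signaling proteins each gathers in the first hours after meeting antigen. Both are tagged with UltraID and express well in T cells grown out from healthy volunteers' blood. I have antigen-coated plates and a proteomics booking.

Label with 500 µM biotin for about 2 hours after antigen contact, in normal biotin-containing medium. That goes at the top of my plan, because the customary 50 µM for 10 minutes may mark nothing detectable in these cells, and two failed labelings would make the receptors look equivalent. If timing didn't matter, I would use 16 hours. Nobody has pinned down the minimum, so I'll first blot both durations against cells given no extra biotin. I won't recommend either receptor until both label clearly above that baseline.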